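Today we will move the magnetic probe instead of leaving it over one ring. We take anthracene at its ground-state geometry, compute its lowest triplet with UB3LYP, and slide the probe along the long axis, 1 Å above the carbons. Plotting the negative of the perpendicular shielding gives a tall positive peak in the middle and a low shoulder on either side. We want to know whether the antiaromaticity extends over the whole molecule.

Triplet shieldings in small acenes depend strongly on the electronic structure method. Relative to full π-space CASSCF, which includes nondynamic correlation, UB3LYP makes NICS(1)zz too positive by roughly 10 to 30 ppm, even when ⟨S²⟩ is close to 2. Our scan passes through those very NICS(1)zz points, so adding probes cannot remove the bias. The tall peak will keep its label, but the shoulders could belong to nonaromatic rings.

So repeat the scan with state-optimized CASSCF-GIAO, available in Dalton. Keep the geometry, use 6-311G(d), and make all fourteen π electrons and fourteen π orbitals active. Confirm T1 by its symmetry and dominant configurations. Then read −σzz above each ring center. Clearly positive means antiaromatic, clearly negative means aromatic, and within a few ppm of zero means nonaromatic.

If you cannot afford that, repeat the scan with UHF, which usually errs the other way, matching the UB3LYP geometry and basis. Accept the labels they share. Where modest values straddle zero, give both and say probably nonaromatic, remembering that the curves are not strict bounds.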